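An antiviral screen has to tell us how many cultured cells are infected. With a fluorescent reporter virus that fuses and kills cells, we count the glow. But dying cells go dark, so the furthest advanced infections are scored as healthy. Looking for fused cells as clusters of nuclei recovers those still attached. Generally, a count fails when damage erases the signal it relies on.

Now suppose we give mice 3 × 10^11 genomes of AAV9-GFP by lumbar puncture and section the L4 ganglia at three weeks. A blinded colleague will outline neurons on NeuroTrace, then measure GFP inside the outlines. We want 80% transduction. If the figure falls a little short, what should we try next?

Notice that a cell enters this count only by taking a stain. If treatment weakens that stain, the most affected cells drop out. NeuroTrace is our equivalent of the fading glow, and heavily transduced neurons are the cells at risk. The percentage would read low, tempting us to raise a dose that is already harmful.

At this dose, some intensely green neurons do lack NeuroTrace, probably because overexpression disturbs the ribosomal RNA it labels. Others are replaced by nodules of satellite cells. Unlike the infected cultures, our missing cells still glow, so go back to the GFP channel before ordering more vector. In unsaturated images, add unoutlined cells with a neuron's size, shape and nucleus to both numerator and denominator. Report both percentages, since the correction is unvalidated and may be small. Then score neighbouring hematoxylin and eosin sections blind for nodules. If you find them, call your result a percentage of surviving neurons.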